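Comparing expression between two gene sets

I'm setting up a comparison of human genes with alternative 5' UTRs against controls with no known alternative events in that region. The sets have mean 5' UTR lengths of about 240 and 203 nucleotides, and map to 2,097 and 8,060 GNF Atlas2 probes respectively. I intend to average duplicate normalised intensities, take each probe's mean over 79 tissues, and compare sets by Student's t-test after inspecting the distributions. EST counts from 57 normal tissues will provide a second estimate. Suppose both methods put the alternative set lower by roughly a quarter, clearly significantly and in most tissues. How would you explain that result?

My first question is whether these methods can count such genes fairly. Expression arrays of this kind were built around polyadenylated transcripts and rely on the probed sequence, usually near the 3' end, being shared by a gene's messages. Isoforms differing in their 5' UTRs generally meet that requirement, so their signal should be summed. ESTs assigned by gene likewise pool isoforms, and they don't depend on hybridisation efficiency.

Could the unmatched UTR lengths explain it? Highly expressed genes do tend to be compact, but 240 against 203 nucleotides is only an 18% difference. To produce a 25% drop, expression would have to fall roughly as length to the power 1.7, far steeper than the weak relationship I would expect. An extra 37 nucleotides at the far end of the transcript should also barely affect detection.

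I also wonder about the controls having no known alternative events. Variants are easier to discover in abundant transcripts, so poorly expressed genes are more likely to be misfiled as controls. That would tend to shrink the observed difference.

I would therefore take the result at face value: genes with alternative 5' UTRs have modestly lower average steady-state mRNA levels across tissues. My likeliest explanation is that they are enriched for tightly regulated genes, while the controls include more abundant housekeeping genes with simple leaders. Decay triggered by upstream ORFs could contribute, but this comparison doesn't establish that alternative UTRs cause the reduction, and it doesn't measure translation.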